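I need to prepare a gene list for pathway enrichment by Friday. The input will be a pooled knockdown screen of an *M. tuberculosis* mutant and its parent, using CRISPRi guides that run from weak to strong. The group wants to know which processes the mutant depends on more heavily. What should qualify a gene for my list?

Area between the curves won't be enough. It can miss genes that are already very sensitive in the parent, become more so in the mutant and show no dose response. I'll keep those flat, depleted curves, fit log2 fold change f against predicted strength with f(0) free, and also compute f_mutant(0) − f_parent(0). Some extra calls could be fitting artefacts, so I'll record which score called each candidate. Every gene whose 95% posterior interval excludes zero on either score goes in, sorted by direction.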